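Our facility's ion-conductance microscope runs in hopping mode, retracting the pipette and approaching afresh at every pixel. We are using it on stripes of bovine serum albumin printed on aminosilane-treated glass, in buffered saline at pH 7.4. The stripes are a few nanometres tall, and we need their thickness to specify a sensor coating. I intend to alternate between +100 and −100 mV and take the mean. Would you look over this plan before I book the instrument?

Keep both biases, but drop the mean. Each hop ends at a current threshold, and the gap remaining at that moment depends on surface charge. It is widest near neutrality and narrows for either sign, so averaging leaves an offset between negative albumin and the aminated glass. This behaviour is established for continuous feedback. Hopping should share it, but that is untested, so include an independent check.

1. Scan one area at each bias with a 99% setpoint, waiting 2–5 minutes after switching.
2. Level, align and subtract the images. The difference h(−100) − h(+100) follows charge contrast almost linearly. A small difference does not by itself establish thickness.
3. Measure the same stripes in the same buffer by atomic force microscopy at about 100 pN. Use this thickness in your specification, with both raw heights alongside.
4. For routine hopping measurements, model the gap d for your pipette and both surface charges, then calculate t = h − d_albumin + d_glass. Trust this estimate only once it matches the force microscopy.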